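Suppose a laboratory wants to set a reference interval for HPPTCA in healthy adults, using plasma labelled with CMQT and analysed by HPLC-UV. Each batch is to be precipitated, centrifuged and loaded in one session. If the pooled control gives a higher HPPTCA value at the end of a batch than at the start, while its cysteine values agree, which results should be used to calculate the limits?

Limits calculated from such a batch would partly describe the injection schedule, and could be both shifted and too wide. Samples run early read low against fully developed calibrators, while calibrators run early make later donors read high. Future patients could then be misclassified.

The pattern fits labelling that was still under way during the run. In human plasma, the HPPTCA peak gains area for about five hours at room temperature after acid precipitation. Cysteine finishes labelling before the acid and hardly alters afterwards, so its agreement does not validate the batch. The likely reason for the lag is that acid opens the ring holding HPPTCA's sulfur, allowing the remaining CMQT to react.

To correct the problem, prepare fresh aliquots of donors, controls and calibrators at room temperature.

1. Add 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine to 50 µL of plasma, and reduce for 15 minutes.
2. Label with 10 µL of 0.1 M CMQT for five minutes.
3. Precipitate with 10 µL of 3 M perchloric acid.
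4. Let the tubes rest for five hours at room temperature. This is the step that removes the upward drift.
5. Spin at 4 °C for ten minutes.
6. Inject the supernatant onto C18, elute with 0.1 M trichloroacetic acid (pH 1.7) and a gradient of acetonitrile, and monitor 355 nm. The tray needs no cooling, as the developed peak persists for at least 48 hours.

If the workload makes it tempting to warm the tubes and shorten step 4, note that the timing for warmed mixtures isn't established. Try it on half of an HPPTCA-spiked plasma sample, take the other half through the steps above, and abandon the change if its peak falls short by more than ordinary assay variation.

Set aside the HPPTCA values from promptly injected batches, and calculate the interval from the repeat preparations.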